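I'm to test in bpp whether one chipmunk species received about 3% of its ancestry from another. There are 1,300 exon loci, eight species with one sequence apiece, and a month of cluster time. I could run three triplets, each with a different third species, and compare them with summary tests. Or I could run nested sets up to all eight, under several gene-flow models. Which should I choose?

The first option looks varied, but every analysis in it leaves out most of the history. Checks that share a simplification can agree without testing it. I'm reminded of shielding calculations on excited molecules, where one method can pass its own diagnostics and still label a borderline ring differently from another method. Here the simplification is having only three species at a time. I'd come away too confident, and might publish an exchange that never happened.

So I'll take the second. Weak introgression inferred from single sequences can gain or lose decisive support with the species and events modelled, even when triplets concur. The evidence for that is slim, and doesn't make the biggest model right. I'll start the eight-species runs first, then sets of three and five, fitting five and eight with and without major gene flow elsewhere. I'll tabulate φ and its Bayes factor for each. Support must exceed 100 throughout, and a split verdict goes down as unresolved.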